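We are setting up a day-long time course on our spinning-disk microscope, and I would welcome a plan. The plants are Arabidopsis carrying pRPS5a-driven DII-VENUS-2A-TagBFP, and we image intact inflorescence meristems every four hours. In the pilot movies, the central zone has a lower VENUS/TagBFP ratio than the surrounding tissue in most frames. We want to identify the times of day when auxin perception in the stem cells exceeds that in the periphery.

Give half of your imaging slots to a nondegradable line. Your promoter and fluorophores produce a central depression in the ratio without any degron, so the movies could show an apparent auxin maximum all day. More frames would only repeat that bias.

1. Build both a mutated-DII version and a degron-free version, keeping everything else the same. The first is the closer match, but transgenes can be silenced, so check meristem fluorescence in the generation you will film.
2. Alternate sensor and control plants at every time point, with fixed exposures, and analyze only L1 nuclei.
3. For each plant and time, calculate D = central ratio/peripheral ratio.
4. Plot Q(t) = mean sensor D/mean control D. Bootstrap whole plants from both lines, keeping each time series together.
5. Afterward, apply auxin to verify that only the sensor's ratio falls.

Times when Q is convincingly below one are your candidates for greater central perception. The division assumes equal proportional bias in the two lines, which has not been validated, so publish both curves and seek support from an independent auxin readout.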